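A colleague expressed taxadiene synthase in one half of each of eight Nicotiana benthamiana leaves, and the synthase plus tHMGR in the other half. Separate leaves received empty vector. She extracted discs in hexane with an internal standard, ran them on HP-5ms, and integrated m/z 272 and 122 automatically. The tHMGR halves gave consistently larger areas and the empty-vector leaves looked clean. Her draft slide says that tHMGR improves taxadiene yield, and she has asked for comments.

Most people would run a paired test on the normalized areas and accept the result. That would show that the signal rose, but not which molecule caused it. In N. benthamiana, tHMGR elevates an endogenous compound that gives both of her ions, as well as 257 and 107. It precedes taxadiene by roughly 0.1 minute, close enough for software to merge them. Pairing does not help, and the empty-vector leaves look clean because they lack tHMGR.

She should infiltrate tHMGR by itself alongside her existing groups and collect scans over m/z 30–300. The ions to examine are 218, 203, 175 and 147. Finding them both in the tHMGR-only peak and early in the combined treatment's peak would expose the overlap.

She should then tune the separation on a mixture of tHMGR-only and synthase-only extracts, rather than subtract a background that the synthase might change. The claim stands only if the separated, synthase-dependent peak matches reference taxadiene and is still larger. For now, the slide should say that the effect is undetermined.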